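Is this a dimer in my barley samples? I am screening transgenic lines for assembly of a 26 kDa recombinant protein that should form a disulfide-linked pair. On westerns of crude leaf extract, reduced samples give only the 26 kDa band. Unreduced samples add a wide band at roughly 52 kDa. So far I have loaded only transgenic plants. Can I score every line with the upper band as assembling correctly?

Not yet. Your predicted dimer falls on top of the Rubisco large subunit, the most abundant polypeptide in that extract. Antibodies can give more nonspecific signal on it when reductant is absent, so even a plant making no dimer could show your pattern. Assume that the band may be Rubisco until you have tested it.

The key control is untransformed barley leaf, which is your equivalent of a knockout. Load it unreduced beside the transgenic samples, with equal protein and the same exposure. Running this control only with reductant would miss the problem. If it shows the upper band, you cannot score lines by that band's presence.

Then stain for total protein and see whether the signal has the same position and shape as Rubisco. Check whether your monomer gets weaker without reductant, as it usually should if some is paired.

A real dimer could still hide under background. In that case, deplete Rubisco from both extracts and repeat. The evidence for this artifact is narrow and comes from Arabidopsis, so let your untransformed lane show whether it affects your antibody.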